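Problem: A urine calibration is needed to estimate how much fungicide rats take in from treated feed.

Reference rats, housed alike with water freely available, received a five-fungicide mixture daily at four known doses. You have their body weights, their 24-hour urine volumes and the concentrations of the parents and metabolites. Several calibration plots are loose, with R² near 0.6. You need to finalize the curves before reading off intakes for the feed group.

Full-day urine from uniformly housed rats has already had much of its dilution variation averaged out. Differences in absorption, metabolism and assay recovery remain, and multiplying by volume removes none of them. It also brings in collection error, so converting to amount excreted can loosen most of your curves and the intake estimates drawn from them.

Lipophilic compounds are most at risk, probably because their concentrations barely follow urine flow. Even polar metabolites may gain only a few hundredths in R², or lose. Calibrate on concentration unless an analyte passes the following checks.

1. Plot volume against dose. If there is a trend, conversion alters the dose signal as well as the scatter.
2. Compute amount as concentration × volume. If dosing was per kilogram and weights differ, compute amount per kilogram too.
3. For detected values, subtract the dose-group means from log concentration and log volume to get c and v. Log amount has residual variance Var(c) + Var(v) + 2Cov(c,v).
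4. Regress c on v. A slope of −1 indicates pure dilution, and zero indicates independence from flow. Conversion reduces log-scale scatter only below −0.5.
5. Fit both measures against dose in the same rats. Bootstrap rats within dose groups for an interval on the R² difference, and switch only for a convincing gain.
6. Examine rank correlation and the separation of neighboring doses. If the highest groups overlap, look for a plateau, where the curve cannot resolve intake.

The evidence for these expectations is limited to repeatedly dosed female rats, and the explanation is unproven, so let your own checks decide. Do not carry the expected sizes over to spot samples, people with variable hydration or treatments that affect the kidney. Any excretion fraction you report still requires amounts.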